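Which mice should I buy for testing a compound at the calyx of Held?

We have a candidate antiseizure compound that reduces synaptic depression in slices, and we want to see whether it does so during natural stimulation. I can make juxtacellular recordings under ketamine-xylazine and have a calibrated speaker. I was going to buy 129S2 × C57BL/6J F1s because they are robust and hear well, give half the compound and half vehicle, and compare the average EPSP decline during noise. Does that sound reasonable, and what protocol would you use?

Buy young adult C57BL/6J instead. That matters more than anything else below. Neurons in your proposed F1 fire about twice as fast without sound, and their inputs scarcely depress when you add it. Most likely the ongoing activity has depressed them already. Approximately,

sound/baseline strength = (1 + fτ × resting rate)/(1 + fτ × driven rate),

where f is the fraction depleted by a spike and τ is the recovery time constant. A high resting rate brings your vehicle group close to one, so even an effective compound could look inert.

1. Use animals 30–60 days old, and screen them with auditory brainstem responses, because this strain loses high-frequency hearing as it ages.
2. Record a stretch of silence from every neuron. You mainly want those below 20 Hz, so budget for two to three times as many cells as you need in that group.
3. Play 400 ms of broadband noise at 80 dB SPL, which should sustain around 150 Hz. Follow it with a second burst after gaps of 40–1280 ms, in sweeps lasting 4 s.
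4. Quantify each EPSP by its maximum rate of rise, since the spike obscures its peak. Normalize the mean from the first burst's last 50 ms to the pre-sound mean. Fit recovery from responses at the second burst's onset against gap length.
5. Inspect your earliest vehicle animals. Expect quiet cells to retain roughly 60% of their strength, with recovery on a time constant of about 200 ms.
6. Plot normalized strength against resting rate, then test compound against vehicle separately under and over 20 Hz. Lumping them together could cost you something like half the effect.
7. Compare resting and driven rates between treatments. An antiseizure compound might well change either, which would alter apparent depression without any action at the terminal.

The strain advice rests on few animals and a single cross, and prior depression is an inference. Run a pilot of rates and depression if you change strain, age or anesthetic.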